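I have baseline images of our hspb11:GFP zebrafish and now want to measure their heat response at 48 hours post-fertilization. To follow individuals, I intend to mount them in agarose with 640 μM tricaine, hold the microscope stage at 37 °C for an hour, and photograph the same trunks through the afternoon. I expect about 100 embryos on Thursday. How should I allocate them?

Change the mounting plan first, because the embryos must be unanesthetized while they are warm. This reporter appears to answer to the muscle activity that heat provokes, and tricaine during that hour can leave heated fish as dim as controls.

Make four groups of 25: heated without tricaine, unheated without it, heated with it, and unheated with it. To track individuals, use small numbered wells that leave room to move. Give the heated groups their hour at 37 °C, and check that the unanesthetized ones twitch more. Then rinse all groups into fresh medium at their rearing temperature.

After 4–5 hours, immobilize the embryos and photograph their trunks in the same orientation. Divide mean heated fluorescence by mean unheated fluorescence within each anesthetic condition. The drug-free ratio is your heat response and should exceed one. The tricaine ratio tests dependence on activity and should be near one.

The evidence covers just one line, anesthetic and heating regimen, so confirm with an independent means of paralysis before claiming a mechanism.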